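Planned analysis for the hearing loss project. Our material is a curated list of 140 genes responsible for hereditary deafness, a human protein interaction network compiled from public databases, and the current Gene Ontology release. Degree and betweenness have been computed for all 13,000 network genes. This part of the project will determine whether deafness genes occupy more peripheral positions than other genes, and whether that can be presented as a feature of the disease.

**Rationale.** Deafness genes cluster in functions such as ion transport, whose members may be peripheral whether or not they cause disease. Switching to a systematic map or equalising degree would not control for this, so our reference sets will reproduce the list's functions.

**Construction.** We will describe annotated network genes using several dozen broad process terms, including ancestors and discarding electronic or interaction-based evidence. Genes for deafness and related conditions are ineligible as controls. Each reference set will start as a random draw equal in size to the annotated disease list. Its mismatch is the squared difference in gene counts, summed over terms. Since one gene contributes to many terms, we will improve all counts together through random one-for-one swaps, retained only when mismatch drops. Each of 1,000 runs ends at zero or 100,000 proposals.

**Checks.** We will examine convergence, terms per gene, overlap between sets and sensitivity to finer terms.

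**Inference.** At each quartile, p is the proportion of reference sets at least as extreme. Unmatched results will appear alongside. We will claim a difference beyond annotated function only if it survives matching.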